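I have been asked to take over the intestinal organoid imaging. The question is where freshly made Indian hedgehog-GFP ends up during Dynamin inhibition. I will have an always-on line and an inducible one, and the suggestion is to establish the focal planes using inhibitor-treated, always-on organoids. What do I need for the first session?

I should induce as inhibition begins and image the entire epithelial thickness, about every 0.5 µm. In blocked fly wing discs, always-on cholesterol-modified Hedgehog-GFP gives puncta plus basal membrane buildup, which my own hunch attributes to leftover or surplus protein. Freshly induced protein gives mostly puncta and no visible buildup, so borrowed planes can miss it. I can't assume organoids match flies either. I'll therefore book time to compare basal signal in several organoids per line, with the same block and settings, alongside uninduced and untreated controls.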